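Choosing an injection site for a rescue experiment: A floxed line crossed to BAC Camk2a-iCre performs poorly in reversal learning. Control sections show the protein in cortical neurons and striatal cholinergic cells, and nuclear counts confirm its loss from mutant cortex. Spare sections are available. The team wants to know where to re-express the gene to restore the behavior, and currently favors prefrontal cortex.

Examine the striatum before committing to cortex. This driver also recombines in roughly four out of five striatal cholinergic interneurons, potentially leaving only 10–20% of positive nuclei. Count the protein and choline acetyltransferase (ChAT) separately in mutants and Cre-negative littermates, since surviving interneurons may lack the protein. If both regions have lost it, either could explain the behavior, so test cortical and striatal cholinergic rescue in separate groups. A ChAT-Cre knockout alone cannot settle the location if basal forebrain cholinergic neurons express the gene, because it targets them too.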